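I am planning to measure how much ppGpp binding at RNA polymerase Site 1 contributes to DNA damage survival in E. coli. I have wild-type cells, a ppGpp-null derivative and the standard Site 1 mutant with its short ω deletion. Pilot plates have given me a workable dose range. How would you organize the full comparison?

The most valuable change is to add a fourth strain, β′ K615A I619A D622A Q623A with normal ω. Your standard allele, β′ R362A R417A K615A with ωΔ2–5, was based on low-resolution structures and leaves the hydrogen bonds to guanine in place. Its modest phenotype can badly understate the site's importance. Removing base recognition brings sensitivity close to that of the null.

Before reading any survival result, purify elongation complexes containing each polymerase. Mix increasing amounts with 0.1 µM radiolabeled ppGpp and measure the bound fraction on nitrocellulose, watching for precipitation above 12.5 µM complex. The pocket mutant should barely bind. Include the standard allele, since its residual binding is suspected rather than established.

Next, plate all strains across your doses. Also combine the pocket mutation with the null background, where it should cause no extra killing. This control matters because the altered polymerase runs slightly faster and pauses less on its own.

These expectations apply to ultraviolet light, nitrofurazone, 4-nitroquinoline 1-oxide and phleomycin. Other agents, including mitomycin C, need their own test.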